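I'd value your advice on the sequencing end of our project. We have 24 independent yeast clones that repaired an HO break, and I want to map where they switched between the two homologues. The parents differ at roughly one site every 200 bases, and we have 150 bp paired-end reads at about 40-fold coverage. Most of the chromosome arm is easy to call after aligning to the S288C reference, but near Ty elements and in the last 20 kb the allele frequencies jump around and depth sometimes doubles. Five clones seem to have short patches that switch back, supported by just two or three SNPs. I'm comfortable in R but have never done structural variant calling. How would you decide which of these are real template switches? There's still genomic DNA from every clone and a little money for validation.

I'd treat switches near Ty elements and in the last 20 kb as unproven, because erratic frequencies with doubled depth usually mean collapsed repeats. Short patches in unique sequence could well be real, even with two or three SNPs.

1. Build a trusted marker set. Run both parents, and ideally the uncut starting strain, through the same pipeline, sequencing them if necessary. Keep sites that distinguish them cleanly, with mapping and base quality of at least 30 and normal depth. Mask Tys, LTRs and subtelomeric repeats, and report switches there as intervals between reliable markers.

2. Plot allele fraction and normalised depth in R, using allele counts from bcftools and 1 kb windows from mosdepth. In a diploid, conversion moves the fraction from about 0.5 to 0 or 1 at unchanged depth. Fractions near one third or two thirds with increased depth suggest duplication, while intermediate values at normal depth may mean a mixed colony.

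3. Inspect the five patches in IGV. At your marker spacing, many read pairs will link neighbouring SNPs, so look for several independent fragments spanning each junction. Distrust patches with clipped reads or extra mismatches, and identical ones recurring across clones or in the starting strain.

4. Validate all five by PCR and Sanger sequencing, with primers in unique flanks and parental controls. PCR can itself create chimeras, so keep cycles low and include a mixture of the parental DNAs. Allele-specific PCR can establish phase.

5. Spend what remains on Nanopore sequencing of the parents and ambiguous clones, at about 30 to 50-fold, if your DNA is still long. Reads spanning a 6 kb Ty will settle more than short-read structural variant calling, and Sniffles2 is an approachable caller.

A confirmed patch still doesn't prove template switching, because patchy mismatch repair of heteroduplex gives the same pattern, especially near the break. Patches many kilobases away are more persuasive, and repeating the experiment without MSH2 would help distinguish the two.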